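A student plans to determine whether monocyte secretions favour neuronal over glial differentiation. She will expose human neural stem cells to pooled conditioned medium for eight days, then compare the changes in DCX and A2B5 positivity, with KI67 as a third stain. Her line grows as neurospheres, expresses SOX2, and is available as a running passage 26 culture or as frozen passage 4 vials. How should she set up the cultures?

Comparing two responses assumes that the test system is able to show both. However, the environment and past handling of cells need not affect all their responses equally. If one is selectively lost, a limitation of the cells is easily read as a preference of the stimulus.

The running culture invites this mistake. At passages 20–30, the DCX increase can persist at about two-thirds of its size while the A2B5 increase disappears, suggesting a purely neuronal signal. The medium offers a second way to go wrong: in Neurobasal/B27 both markers can remain level although KI67 falls, suggesting no effect on fate at all. Neither sphere formation nor SOX2 would warn her. These particulars have no established explanation and rest on exploratory work in one line.

To avoid both the masking by Neurobasal/B27 and the loss with passage, she should thaw the early vials, finish below passage 10, and begin with KnockOut DMEM/F-12 plus 2% B27. Conditioned medium goes in at 5%, 12.5% and 25%, with identically incubated cell-free medium as the control for each dose. She should confirm the choice for her line by testing the same pool in another base, ideally with known neuronal and glial inducers. An unchanged A2B5 count supports a neuronal preference only if it persists in young cultures, across media where the glial control responds.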